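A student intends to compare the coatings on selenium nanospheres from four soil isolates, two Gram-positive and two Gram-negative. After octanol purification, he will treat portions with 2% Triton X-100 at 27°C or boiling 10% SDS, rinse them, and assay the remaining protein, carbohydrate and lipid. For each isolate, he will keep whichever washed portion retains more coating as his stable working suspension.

**1. Will his assays identify the better-dispersed portion?**

No. Triton usually spares most protein and carbohydrate, so his rule will tend to select it. Yet it can aggregate particles more than SDS, and growth after Triton occurs with particles from both Gram groups.

**2. Could he simply choose SDS throughout?**

He would have to test it, because outcomes differ from lab to lab. For reasons not yet understood, one strain's particles may show no significant enlargement or grow in stages as coating is removed. Even at constant diameter, their negative zeta potential usually weakens.

**3. How should he choose?**

For each isolate, he should set untreated particles beside water-only, Triton and SDS portions given identical spins and rinses. Alongside the coating assays, he should measure diameter, polydispersity and zeta potential in water and search several electron microscopy fields for aggregates. If water alone brings growth, pelleting and resuspension are the first things to adjust. He should keep a detergent-washed portion only if the detergent causes no further deterioration in those three readings.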